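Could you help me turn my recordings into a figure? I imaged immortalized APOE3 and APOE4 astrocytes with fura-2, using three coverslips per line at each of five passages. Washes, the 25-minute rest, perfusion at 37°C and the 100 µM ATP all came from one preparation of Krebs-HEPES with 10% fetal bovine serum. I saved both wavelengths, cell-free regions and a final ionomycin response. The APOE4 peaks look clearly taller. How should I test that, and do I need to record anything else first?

Most people would start by measuring each peak above baseline and comparing the lines across passages, and that is the right approach for your data. It becomes misleading when astrocytes are washed into serum-free buffer, where APOE3 peaks can reach APOE4 levels within about five minutes. Your Krebs-HEPES contained serum at every stage after loading, including stimulation, so you can proceed with the recordings you have.

1. Outline the cells with the genotype labels hidden. Apply the same exclusion rules to both lines for cells that detach, drift or load poorly.

2. Subtract the cell-free signal from each frame, separately at 340 and 380 nm. Then calculate R = F340/F380 for every cell.

3. Average R over a fixed window before ATP arrives to obtain the resting value. Subtract this from the maximum during stimulation to obtain the peak rise.

4. Compare the ATP peaks with the ionomycin responses. Peaks comfortably below that level show that the dye still had room to respond.

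5. Describe the decay by dividing the rise remaining 20 seconds after the peak by the peak rise. Treat this and resting R as secondary outcomes.

6. Average the cells within each coverslip, and then the coverslips within each passage. This leaves five values per line and avoids counting neighboring cells as independent experiments.

7. If the lines were recorded side by side, run a paired t test on those values. Otherwise, use Welch's test. Report the difference and its 95% confidence interval.

8. Plot representative traces next to the passage means, and give the bath composition, temperature and ATP concentration in the legend.

If the analysis supports what you see by eye, report that your APOE4 line has larger ATP-evoked peaks than your APOE3 line under these conditions.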